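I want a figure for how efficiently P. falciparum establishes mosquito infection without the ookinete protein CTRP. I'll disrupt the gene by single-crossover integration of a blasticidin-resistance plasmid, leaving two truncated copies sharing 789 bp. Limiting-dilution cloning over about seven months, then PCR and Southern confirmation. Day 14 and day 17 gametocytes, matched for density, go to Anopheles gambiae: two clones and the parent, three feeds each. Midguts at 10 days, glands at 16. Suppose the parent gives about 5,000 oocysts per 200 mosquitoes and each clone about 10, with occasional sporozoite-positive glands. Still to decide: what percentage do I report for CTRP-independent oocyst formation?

The arithmetic gives me 10 out of 5,000, or 0.2%, but that assumes the rare oocysts came from parasites still lacking CTRP. If that figure proved wrong despite clean controls, I would look first at the integration. A single crossover deletes nothing, and recombination between the shared 789 bp can excise the plasmid and restore an intact gene.

How much reversion would I need? Roughly one or two gametocytes per thousand would account for every oocyst, and a revertant gamete mating with a mutant could supply CTRP to the resulting ookinete. Months of culture give excision many opportunities. Blasticidin suppresses revertants only while it is present, and there is none in the mosquito. A Southern blot would miss a minority that small, and routine PCR could too. The midgut then selects strongly for exactly those parasites. Both clones share the same reversible structure, so their agreement does not reassure me, and sporozoite-positive glands are what revertants would produce.

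Given CTRP's role in ookinete motility and invasion, I think reversion is likelier than a low-efficiency bypass.

I would not report any percentage for CTRP-independent oocyst formation. I would report that the disruptant lines yielded about 0.2% of parental oocyst numbers, and that the true CTRP-independent rate may be zero. I would genotype individual oocysts and gland sporozoites for both the restored locus and the integration junctions, expecting to find intact CTRP, sometimes alongside the disrupted allele. A defensible rate needs oocysts shown to lack the intact gene, preferably from a double-crossover or Cas9 deletion that cannot revert.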